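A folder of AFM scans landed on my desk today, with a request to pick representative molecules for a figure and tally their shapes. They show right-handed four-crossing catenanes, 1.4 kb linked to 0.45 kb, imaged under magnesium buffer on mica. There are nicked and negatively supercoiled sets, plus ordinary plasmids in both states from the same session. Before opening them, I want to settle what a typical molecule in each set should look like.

I could easily choose a tangle for the supercoiled panel and two tidy rings for the nicked one, and get the figure backwards. Magnesium deposition lets much of the negative writhe become twist, removing most plectonemes. The right-handed link still pushes the big ring toward positive writhe. A nicked ring can yield and loop through the small ring, crowding the crossings, whereas an underwound ring resists.

I will therefore open the ordinary plasmids first. If the supercoiled ones have only a few more crossings than the nicked ones, I expect my nicked catenanes to be the more clustered set.

Next I will hide the labels and sort everything by crossing regions and branches into open, taut, bow-tie, clustered and unclassified groups. Molecules I cannot trace still count, because dropping them would hide clustering. The tallies will decide which pictures I use, and the caption will not equate open with relaxed.

This expectation rests on one similar construct and a tentative mechanism, so my blind counts have the last word.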